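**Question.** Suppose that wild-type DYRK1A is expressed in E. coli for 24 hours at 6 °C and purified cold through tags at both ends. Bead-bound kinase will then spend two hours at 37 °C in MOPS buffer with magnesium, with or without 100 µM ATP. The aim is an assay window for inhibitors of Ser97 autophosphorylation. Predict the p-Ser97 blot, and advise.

**Model answer.** Truncated protein is a common concern in bacteria, but purification through both ends selects full-length chains.

More important is the assumption that a process halted by cooling will resume on warming. When reactions must occur in order, cooling may stop the sequence before the step of interest is ready, and warming need not repair that omission.

Ser97 phosphorylation appears to depend on earlier tyrosine phosphorylation in the activation loop, which the cold probably also limits. Both lanes will be faint, with no gain from ATP. The kinase band can still shift, tempting one to blame the antibody, but the shift does not report Ser97.

The construct should be changed to the phosphomimetic Y319E or Y319D, keeping the 6 °C expression and cold purification. Tyr321 must remain, since acidic residues there cause aggregation. Before any inhibitor is added, wild type and mutant should be compared with and without ATP. Only the mutant should gain p-Ser97, while both should phosphorylate a peptide similarly.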